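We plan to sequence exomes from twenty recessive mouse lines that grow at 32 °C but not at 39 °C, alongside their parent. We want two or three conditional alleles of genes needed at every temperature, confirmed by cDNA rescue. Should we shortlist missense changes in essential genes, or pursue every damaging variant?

Best answer: Most people would worry about background polymorphisms, but your parental exome removes those.

The subtler issue is rejecting candidates untested because they look atypical, which can erase a whole class of real ones. Purity cutoffs do this to root DNA extracts that have dreadful absorbance ratios yet amplify well. Your shortlist could likewise miss lines that have completely lost a gene needed only when hot. Anyone explaining all twenty lines would have to keep truncations and genes dispensable at 37 °C.

But you want genes that are always needed, and a line thriving at 32 °C cannot lack one entirely. Any heat-sensitive nulls you miss fall outside your goal. Shortlist conserved, homozygous or hemizygous missense changes in essential genes, rank them by fit to each line's defect, and confirm that wild-type cDNA rescues while mutant cDNA does not.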